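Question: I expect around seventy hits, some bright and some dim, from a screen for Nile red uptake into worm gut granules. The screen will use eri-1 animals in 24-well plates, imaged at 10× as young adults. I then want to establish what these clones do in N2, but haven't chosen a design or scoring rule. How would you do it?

Best answer: Your scoring has to cope with a two-way signal measured at two levels of susceptibility. Reducing susceptibility leaves more gene product and spares some tissues, either of which might invert a response. A rule of "same as eri-1, only smaller" would therefore throw out some clones with large N2 effects.

Enhancement does more than amplify, so expect many hits to fade and a handful to reverse. Grow both strains together, match their stages, and include pgp-2 and glo-3, which should dim both. Take log2 ratios to each strain's empty vector and test two-sided. Sort hits into retained, weakened, unresolved and reversed, meaning that the intervals sit on opposite sides of zero. Repeat the reversals independently, then dilute those clones with empty-vector bacteria in eri-1. Getting the N2 direction would implicate depth. Otherwise, compare gut-restricted with neuronal knockdown.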